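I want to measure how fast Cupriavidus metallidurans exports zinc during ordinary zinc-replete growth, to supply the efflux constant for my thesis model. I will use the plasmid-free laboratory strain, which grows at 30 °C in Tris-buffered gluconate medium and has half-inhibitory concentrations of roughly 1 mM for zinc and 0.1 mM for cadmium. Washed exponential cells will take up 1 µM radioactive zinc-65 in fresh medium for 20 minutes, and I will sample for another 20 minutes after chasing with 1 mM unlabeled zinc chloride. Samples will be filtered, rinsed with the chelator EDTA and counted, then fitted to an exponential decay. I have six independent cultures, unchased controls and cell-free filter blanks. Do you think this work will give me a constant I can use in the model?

A chase reports the ordinary export rate only if it changes the isotope mixture while leaving the cell's zinc balance alone. Here external zinc jumps from about 1 µM to 1 mM, a thousandfold rise to the concentration that halves growth. Tris and gluconate bind some zinc, but the inhibitory concentration already describes this strain's sensitivity, so I cannot count on the medium to make that dose harmless.

Would the cells respond within twenty minutes? Losing the plasmids removes the main Czc resistance system, but chromosomal exporters such as ZntA remain, and bacteria can induce such proteins within minutes. Even sooner, incoming zinc would displace tracer from binding sites and raise the substrate available to existing pumps. Both effects would speed tracer loss, while saturation of the pumps by unlabeled zinc could slow it. I therefore cannot even be sure of the direction of the error, and a tidy exponential could conceal it. Unchased controls never experience the shock, and six cultures would only measure the shocked rate more precisely.

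Surface binding worries me much less, since EDTA strips accessible zinc and the blanks account for retention by filters. Growth is also minor, because doubling takes hours on this medium, and dividing cells do not reduce the total cellular radioactivity in a fixed volume of culture. Neither would distort the curve as much as the chase could.

As designed, I think this is very likely to give you a constant for sudden zinc stress, which I would not put into a model of ordinary growth. Instead, grow and label the cells at the same replete zinc concentration, then collect them quickly and resuspend them in warm, otherwise identical medium with unlabeled zinc, using enough volume to make tracer reuptake negligible. Check that total zinc per cell stays steady during sampling, so that the fitted decay describes turnover of the labeled pool under the conditions your thesis models.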